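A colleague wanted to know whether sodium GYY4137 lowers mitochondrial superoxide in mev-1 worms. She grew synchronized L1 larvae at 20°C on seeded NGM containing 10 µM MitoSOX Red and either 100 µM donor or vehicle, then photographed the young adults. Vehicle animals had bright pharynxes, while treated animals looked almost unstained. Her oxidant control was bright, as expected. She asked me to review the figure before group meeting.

Most people would start as she did, with everything on one plate. However, GYY4137 at this dose can quench MitoSOX on the agar. The worms then receive little working probe and look dark whatever their superoxide level. Neither unstained animals nor an oxidant control can expose this, because neither brings donor and dye together. I told her to treat the images as suspected probe failure.

The evidence for this interference is limited and its chemistry is unknown, so she should first check without worms. She needs seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, mixed and incubated as before, to compare for color and fluorescence. Since unoxidized dye is dim, she should repeat those combinations in buffer with xanthine and xanthine oxidase. Retained signal is (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value below one, beyond replicate variation, makes shared plates unreliable.

The essential repair is to separate treatment from staining, using a procedure she must pilot because it is unvalidated. She should raise L1 larvae to young adults at 20°C on donor or vehicle without dye, then wash them three times in M9. Both groups go onto identical donor-free plates with 10 µM MitoSOX, calculated over the total plate volume. They should stain in darkness only until vehicle worms clearly exceed autofluorescence, since treatment effects may fade. After an hour on plain seeded plates to clear the gut, she can image at fixed settings and quantify the terminal pharyngeal bulb from raw files.

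Controls briefly given donor just before washing should match vehicle worms. That checks carryover, although it cannot exclude interference from internalized donor. Before claiming a decrease, she also needs to measure membrane potential, because depolarization reduces dye uptake, and obtain support from a genetically encoded mitochondrial redox sensor.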